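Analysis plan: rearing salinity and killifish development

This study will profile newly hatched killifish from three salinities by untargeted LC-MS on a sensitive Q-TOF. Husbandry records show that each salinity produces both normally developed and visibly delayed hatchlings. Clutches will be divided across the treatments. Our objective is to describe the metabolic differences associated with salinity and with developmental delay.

Each replicate will be one individually scored hatchling, freeze-dried and extracted in 500 µL of 80% isopropanol, with 8–12 per salinity. Profiles will be compared by phenotype and treatment. Only quality-control material will be pooled, because pooling blends delayed and normal animals and may add no coverage: one zebrafish larva can yield as many filtered features as ten. Since support is inconsistent across laboratories and may not extend to killifish, we will first test one, two and ten hatchlings, abandoning singles only if coverage or required metabolites are clearly lost.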